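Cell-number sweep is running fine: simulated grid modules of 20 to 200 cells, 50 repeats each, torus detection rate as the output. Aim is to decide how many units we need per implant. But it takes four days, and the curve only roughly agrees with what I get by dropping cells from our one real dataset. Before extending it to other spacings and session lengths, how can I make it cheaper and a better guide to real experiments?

I'd calibrate the simulation first, then spend repeats only where detection changes. Idealised cells usually underestimate how many you need.

- Use the real trajectory and draw rates, field widths and grid irregularity from your recorded cells. Add shared theta modulation and trial-to-trial variability if the curves still disagree.
- At two cell counts, compare real and simulated detection using both the most active time points and equally many random ones. In open-field data, high activity tends to favour recordings and random sampling non-oscillating Poisson cells, which could shift your curves apart. If the ranking flips, add the shared modulation and recheck.
- Run ten repeats at about six cell counts, fit a sigmoid, and add repeats near 80 to 95% detection. That should need roughly 150 runs.
- Simulate one large population per repeat, then subsample cells and truncate time to cover other counts and durations.
- Try fewer points per barcode, or screen with H1 and compute H2 only for runs that pass. Check either shortcut against your existing results.

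Don't expect perfect agreement. Subsets of one recording overlap heavily near its full size, so that curve looks more certain than it is. The public data from Gardner and colleagues (2022) would give you independent modules to test against, using the same detection criterion.

For the extension, start with the extremes of spacing and duration, and fill in only if the threshold moves. Finally, convert cells per module into units per implant. If 90% detection needs 80 cells and your best module supplies 15% of sorted units, you need about 530, plus a margin for poor implants.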